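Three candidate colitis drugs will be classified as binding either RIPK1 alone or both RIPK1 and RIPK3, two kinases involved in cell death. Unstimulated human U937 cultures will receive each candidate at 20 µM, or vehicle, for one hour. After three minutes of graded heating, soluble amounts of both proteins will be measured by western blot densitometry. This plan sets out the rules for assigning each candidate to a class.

The cellular curves will determine RIPK1 engagement, assessed over 44–52 °C with GSK′481, an inhibitor that stabilizes RIPK1 in U937, as the reference. Unchanged RIPK3 curves will carry no weight. Under these conditions in U937, the RIPK3 inhibitor GSK′872 is indistinguishable from vehicle despite binding the purified kinase domain, so the blots alone could place dual binders in the wrong class.

The primary RIPK3 endpoint will be the melting temperature of purified human kinase domain with compound minus that with vehicle. Reactions will contain 6.5 µg protein and the reporter dye SYPRO Orange in 25 µl, scanned from 25 to 80 °C at 1 °C per minute. Candidates will be serially diluted threefold from 30 µM, and 30 µM GSK′872 will serve as the positive control. Inhibition of purified RIPK3 activity will be the confirmatory endpoint. Runs will count only when GSK′872 responds, and findings will be described as biochemical rather than cellular.

Among candidates engaging RIPK1, those that shift and inhibit RIPK3 will be classed as dual binders. Those with conflicting endpoints will remain unassigned, and those negative on both will be classed as probably selective for RIPK1 over RIPK3.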